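Packing in more of a clump-prone substance can leave less of it usable. A slowly disintegrating gel film loaded with nanoparticles of a poorly soluble drug can release less drug when it carries more, probably because the drug precipitates inside. Low output need not mean that little was there.

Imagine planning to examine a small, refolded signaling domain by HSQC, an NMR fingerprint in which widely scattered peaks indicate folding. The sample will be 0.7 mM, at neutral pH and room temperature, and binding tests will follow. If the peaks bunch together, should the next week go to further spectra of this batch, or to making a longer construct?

This sample too is heavily loaded, and molecules that gather together can drop out of a measurement. In NMR, clumps turn so slowly that their folded cores become invisible, leaving only loose segments on view. A sound protein can thus be condemned as unfolded.

Take more spectra first. Dilute to about 20 μM, record for much longer, and add the mild detergent CHAPS gradually to about 10 mM. These are starting points from limited evidence, but if many scattered peaks appear, keep the batch. Detergent may hinder binding, so also test without it, adding a slight excess of unlabeled domain to isotope-labeled partner and watching for partner peaks that move or fade.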